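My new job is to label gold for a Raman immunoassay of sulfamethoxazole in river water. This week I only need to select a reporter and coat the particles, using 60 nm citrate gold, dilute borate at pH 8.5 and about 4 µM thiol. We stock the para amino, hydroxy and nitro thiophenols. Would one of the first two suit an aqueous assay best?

Their polar groups tempt me, but both would quickly drop all this gold out of suspension. I need to sort by electron donation first, using Hammett σp, and only then think about bands. Freshly coated particles stay dispersed above roughly −0.2. Amino at −0.66 and hydroxy at −0.37 miss that mark, while nitro at 0.78 clears it and offers a good band at 1336 cm⁻¹. River water will need its own dispersion check later. This week I'll coat with 4-nitrobenzenethiol.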